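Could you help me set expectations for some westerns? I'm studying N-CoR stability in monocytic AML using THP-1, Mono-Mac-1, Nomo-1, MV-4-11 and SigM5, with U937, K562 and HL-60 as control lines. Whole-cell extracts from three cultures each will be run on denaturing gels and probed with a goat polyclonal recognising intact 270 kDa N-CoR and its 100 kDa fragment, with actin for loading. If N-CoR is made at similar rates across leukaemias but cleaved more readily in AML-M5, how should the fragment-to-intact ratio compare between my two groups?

Let's draw intact N-CoR being made at the same rate in every line, with an arrow leading to the 100 kDa fragment. If we speed up that arrow in AML-M5, the 270 kDa pool shrinks and the fragment gains relative to it. At steady state, the ratio is roughly the cleavage rate constant divided by the fragment's clearance rate constant. Clearance would have to speed up as much as cleavage to erase the difference, and we have no reason to expect that.

Now suppose we get the wrong answer despite even actin and three agreeing cultures. Working backwards, the step those checks can't see is lysis. Myeloid granule proteases can cut a large protein in the tube while actin looks fine. To create a false M5 pattern, that activity would have to be consistently greater in our five test lines. Yet HL-60 and U937 are themselves rich in these proteases, so slow, mild extraction would more likely add fragment to the controls and blur the contrast. Lysing straight into hot SDS buffer should keep this small. We can check by lysing THP-1 and K562 cells together and seeing whether K562's intact band survives.

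We should also remember that U937 is monocytic, so it could resemble the M5 lines. That would narrow the gap between group averages without reversing it, and plotting each line separately will reveal it.

So we expect a higher fragment-to-intact ratio in THP-1, Mono-Mac-1, Nomo-1, MV-4-11 and SigM5, with a weak 270 kDa band and a relatively prominent 100 kDa band. The controls should show mainly intact protein. Where the intact band is undetectable, we report the ratio as a lower bound.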